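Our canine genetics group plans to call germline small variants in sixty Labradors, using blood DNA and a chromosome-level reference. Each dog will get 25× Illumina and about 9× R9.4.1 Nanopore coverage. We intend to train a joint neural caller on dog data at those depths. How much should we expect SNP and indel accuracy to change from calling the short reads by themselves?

Consider what the second dataset has left to contribute. If a good measurement is already close to its ceiling, a few rough observations offer little new information, yet all their noise comes along. Training doesn't guarantee that software will ignore it.

Dog genomes have abundant homopolymers and tandem repeats, where a handful of R9.4.1 reads can contradict one another and obscure a clear Illumina genotype. I therefore suspect that accuracy will drop, especially for indels, leaving you with worse genotypes for more work.

In human data, joining about 10× Nanopore to adequate Illumina can double or triple the error. Combining helps when short reads are below roughly 15×, or for SNPs and duplications as Nanopore approaches 30×. Labs report mixed outcomes, and those figures may not transfer to dogs.

To find out, keep a dog with independently established genotypes out of training and downsample it to 25× and 9×. Call each platform separately and both together, then score SNPs and indels apart, including within repeats. Use the short reads alone unless joint calling makes fewer errors in the classes you need.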